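A hearing researcher would naturally assume that a brain following a pulsing tone responds at the tone's strongest, central frequency. Yet in some healthy listeners, scalp electrodes detect a response only at a weaker flanking frequency, possibly because neural sources cancel. Test the centre alone and you call them nonresponders.

Bacterial genomics has a similar problem. In its strict mode, the program Clair3 discards any DNA difference that it labels a mixture of two versions. For unknown reasons, some real differences get that label, and strains can look closer than they are. Both rules describe the usual positive so narrowly that unusual ones disappear.

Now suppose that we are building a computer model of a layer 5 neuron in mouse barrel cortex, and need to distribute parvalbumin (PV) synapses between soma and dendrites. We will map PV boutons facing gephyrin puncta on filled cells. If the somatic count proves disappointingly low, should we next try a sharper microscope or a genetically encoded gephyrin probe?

Notice that both upgrades keep the same entrance requirement, so real cases that lack it stay excluded. Gephyrin is our central frequency, and synapses without it are our discarded DNA differences. As it happens, gephyrin is undetectable at a fifth to a third of somatic PV synapses, against about a tenth on dendrites. Our model would put too little of its inhibition on the soma.

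So change the definition next. Stain for synapsin and the GABA-A receptor α1 subunit, and accept synapsin-positive PV boutons within 0.15 µm of a receptor punctum on the cell. Then measure what this rule misses on soma and dendrites separately, ideally against electron microscopy. Subtract chance appositions and divide each count by its own detection rate before it enters the model.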